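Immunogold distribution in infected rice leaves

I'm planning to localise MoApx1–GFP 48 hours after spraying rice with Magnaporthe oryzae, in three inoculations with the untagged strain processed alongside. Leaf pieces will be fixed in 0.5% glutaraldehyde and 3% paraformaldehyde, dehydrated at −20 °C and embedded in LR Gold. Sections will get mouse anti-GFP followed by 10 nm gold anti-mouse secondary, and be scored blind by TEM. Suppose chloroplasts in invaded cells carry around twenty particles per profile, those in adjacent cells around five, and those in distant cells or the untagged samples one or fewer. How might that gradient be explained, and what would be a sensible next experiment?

Post-embedding immunogold marks GFP epitopes exposed at the section surface, so counts roughly track local abundance. Chloroplasts can bind antibodies nonspecifically, but infected, untagged leaves would share that background, and they carry one particle or fewer. The labelling is therefore specific.

The gradient most simply suggests that the fungus secretes MoApx1–GFP into invaded cells, where it enters chloroplasts, while a smaller amount moves into neighbouring cells, probably through plasmodesmata, and becomes diluted with distance.

Next, express fluorescently tagged MoApx1 without its signal peptide in rice cells, with and without any predicted chloroplast transit sequence. Protoplasts would reveal what directs chloroplast import, and bombarding single leaf cells alongside an immobile marker would test spread.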